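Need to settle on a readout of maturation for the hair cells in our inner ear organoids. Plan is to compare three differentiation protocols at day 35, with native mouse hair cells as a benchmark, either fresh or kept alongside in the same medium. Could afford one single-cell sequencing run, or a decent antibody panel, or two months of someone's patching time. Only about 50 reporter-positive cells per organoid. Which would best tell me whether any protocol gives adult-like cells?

I would spend it on patching, with freshly dissected mouse cells as the benchmark. Adult-like is mainly a functional claim, and patching suits scarce fluorescent cells. Native cells kept in your medium can deteriorate or lose mature properties, making organoids look better than they are, so use them only as an extra control for the medium. Gerbil inner hair cells, for example, lose BK current within a week because ordinary calcium levels close most resting transducer channels, although whether this also limits organoids is unknown.

Establish which type of hair cell you are making first, because most protocols give vestibular-like cells. Use adult utricle for those, or inner and outer hair cells from mice aged three weeks or more for cochlear protocols, and include neonatal cells as the immature reference. If the organoids are human, day 35 is very early and I would move the comparison months later.

Run the same short protocol on every cell, covering capacitance, resting potential, voltage steps from about -120 to +40 mV, and current injection. Adult inner hair cells have fast BK current, KCNQ4 current and graded responses without spikes. Outer hair cells have KCNQ4 current and prestin-dependent nonlinear capacitance, which needs separate recordings with channel blockers. Type I vestibular cells have a large potassium conductance active at rest. Type II cells are harder to stage, although a prominent sodium current generally suggests immaturity. Fix your criteria beforehand.

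Aim for 15 to 20 cells per protocol across three independent differentiations, recorded blind. That will reveal large differences but could miss a rare mature subset. Stagger the batches, and spend the first week practising access by opening the cysts or slicing them in agarose. Fix spare organoids now for later staining.

Antibodies are the fallback if you cannot get seals within a fortnight, or lack an experienced patcher. I would use myosin VIIa, SOX2, oncomodulin, prestin, BK and KCNQ4, with phalloidin. Sequencing is better for asking what the cells are or why they stall, but you would need to pool dozens of organoids per protocol, and transcripts would not establish adult function.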